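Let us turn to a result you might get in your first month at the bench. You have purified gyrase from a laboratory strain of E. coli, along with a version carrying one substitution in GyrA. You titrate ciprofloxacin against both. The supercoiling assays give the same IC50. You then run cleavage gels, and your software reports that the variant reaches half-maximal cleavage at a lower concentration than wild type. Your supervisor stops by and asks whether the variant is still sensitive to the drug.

You cannot say yet. Each half-maximal cleavage concentration refers to that enzyme's own maximum. If the maximum has collapsed, a resistant enzyme can reach its halfway point early while breaking hardly any DNA, and the drug may still block supercoiling normally. So return to the gels. With enzyme amounts matched and both preparations active, express linear DNA as a percentage of input. Subtract each enzyme's drug-free baseline from its saturating plateau, then divide the variant's net value by the wild type's. A markedly lower plateau supports resistance. Answer "sensitive" only if height and potency both survive.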